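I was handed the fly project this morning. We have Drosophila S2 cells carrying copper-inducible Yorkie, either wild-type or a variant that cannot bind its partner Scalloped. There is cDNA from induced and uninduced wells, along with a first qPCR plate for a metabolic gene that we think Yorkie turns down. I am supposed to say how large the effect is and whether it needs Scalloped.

I could divide wild-type by variant, but the variant keeps its other binding surfaces. In Merkel cell carcinoma, the equivalent YAP1 mutant can raise a transcript that wild-type lowers, which inflates apparent repression. I don't know whether fly cells do this, so I must measure it.

I'll rerun with copper-inducible GFP alongside, compute log2(induced/uninduced) per line, and subtract GFP's value from each Yorkie value. Each gets its own two-sided test. If only wild-type falls, that supports Scalloped dependence. If the variant rises, I'll report that as a separate activity.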